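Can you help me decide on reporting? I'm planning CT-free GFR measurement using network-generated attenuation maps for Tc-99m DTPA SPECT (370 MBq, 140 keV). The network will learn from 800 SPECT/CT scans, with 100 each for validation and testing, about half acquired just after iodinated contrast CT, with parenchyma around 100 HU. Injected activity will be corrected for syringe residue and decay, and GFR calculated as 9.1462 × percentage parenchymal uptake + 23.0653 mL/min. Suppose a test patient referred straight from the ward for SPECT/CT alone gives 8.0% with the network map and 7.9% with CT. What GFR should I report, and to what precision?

Let's put both uptakes through the equation. The network gives us 9.1462 × 8.0 + 23.0653 = 96.2 mL/min, and CT gives 95.3 mL/min, a difference of 0.9.

Now we should ask whether iodine in the training scans matters. Iodine raises attenuation much more at CT energies than at 140 keV, so enhanced kidneys can be over-corrected. Our patient came for SPECT/CT alone, so their CT should be unenhanced, but the network could have learned slightly over-dense kidneys.

How big could that be? Parenchyma at 100 HU is roughly 65 HU above normal. With soft tissue at about 0.15 per cm, that adds at most about 0.01 per cm to the map. Photons cross roughly 2–3 cm of enhanced kidney, so we get a rough uptake error of 2–3% at most, or about 2 mL/min. With only half the training scans enhanced, we'd expect nearer 1 mL/min or less. That is compatible with our gap, although rounding alone could explain much of it. To move this patient below 90 mL/min, we would need uptake overestimated by about 9%, well beyond that effect.

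So we report 96 mL/min, to the nearest whole number, labelled as a SPECT estimate using network attenuation correction, with no contrast adjustment. The CT result of 95 mL/min is clinically equivalent. Decimals would mislead, because each 0.1 percentage point of uptake moves GFR by almost 1 mL/min, and the equation's uncertainty for an individual is considerably larger, plausibly 10 mL/min or more.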